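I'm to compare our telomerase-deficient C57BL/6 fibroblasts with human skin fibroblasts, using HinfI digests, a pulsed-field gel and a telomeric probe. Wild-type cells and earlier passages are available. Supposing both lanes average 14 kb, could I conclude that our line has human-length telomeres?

I'd be sizing a whole fragment and naming it after one part. Whatever else contributes to a total gets credited to that part. Hydroponic growers meet this when they count all manganese lost from solution as uptake, though much never enters the plants and possibly precipitates.

My extra contributor is the DNA between the last cut and the repeats. That's known to be roughly 10 kb in these mice, against a few in humans, so matching lanes would hide much shorter mouse tracts.

This needs a correction, and a footnote won't do. I'll quantify digested wild-type, early and late DNA fluorometrically, load equal amounts on one gel, and regress mean fragment length on total telomeric signal. The intercept at zero signal estimates the subtelomeric length. I'll subtract it, and correct the human value by its own offset before comparing.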